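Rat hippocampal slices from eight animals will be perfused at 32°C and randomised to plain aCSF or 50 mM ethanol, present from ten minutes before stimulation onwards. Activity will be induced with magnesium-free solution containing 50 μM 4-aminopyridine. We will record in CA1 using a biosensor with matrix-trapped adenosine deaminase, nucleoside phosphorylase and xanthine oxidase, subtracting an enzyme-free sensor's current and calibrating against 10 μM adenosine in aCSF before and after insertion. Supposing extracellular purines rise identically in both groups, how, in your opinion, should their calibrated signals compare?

Your calibration contains no ethanol, so the question is whether 50 mM changes the current produced per unit of purine. Ethanol outnumbers the calibrant 5,000 to one, and even slight oxidation at the electrode could give a visible current. However, the enzyme-free sensor sees it too, and any mismatch should be a fairly steady offset. Diffusion through roughly 200 μm of tissue takes a few minutes at most, so with ordinary bath exchange, that offset should settle within your ten minutes and drop out when you measure from the pre-stimulation baseline.

A change in sensitivity would matter more, because subtraction cannot remove it. But 50 mM is only about 0.3% by volume, well below the several percent or more at which solvent effects on such enzymes usually become substantial, and none of the three uses ethanol as a substrate. Ethanol can support peroxide consumption by tissue catalase, but your peroxide is made within micrometres of the electrode and crosses that distance in a fraction of a second. Catalase outside the matrix has little opportunity to intercept it.

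Oxygen could also run short during seizure-like activity, and perhaps unequally if ethanol dampens firing. Converting 10 μM adenosine to urate needs about 20 μM oxygen, against roughly 1 mM in carbogenated perfusate and plausibly tens to hundreds of micromolar within the slice. Supply would have to approach anoxia to distort the comparison seriously, which is unlikely in well-perfused slices at 32°C.

I would expect the calibrated rises to be essentially the same in both groups. Measure them from the settled baseline in each solution, and express them as adenosine equivalents, since inosine and hypoxanthine also register. Running the 10 μM standard once with ethanol would cheaply confirm equal sensitivity, but I see no reason to expect a correction.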